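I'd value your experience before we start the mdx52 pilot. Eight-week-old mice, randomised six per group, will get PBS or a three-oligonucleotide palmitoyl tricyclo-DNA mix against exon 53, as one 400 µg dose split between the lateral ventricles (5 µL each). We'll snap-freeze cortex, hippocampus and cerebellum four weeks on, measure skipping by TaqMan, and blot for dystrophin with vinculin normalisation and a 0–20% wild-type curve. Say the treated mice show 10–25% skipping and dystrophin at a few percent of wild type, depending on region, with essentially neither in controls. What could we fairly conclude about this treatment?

Removing exon 53 alongside the missing exon 52 restores the reading frame, so skipped RNA and new dystrophin are the expected pairing. Oligonucleotide carried into the RNA preparation could impede reverse transcription of unskipped transcripts and inflate the percentage. That could affect the exact figure, but it cannot create the exon 51–54 junction or a protein band. Protein lagging behind skipping is also unsurprising, since the percentage refers to a mutant transcript pool that may be depleted.

Isoform identity matters because these mice retain Dp71. However, it runs far below full-length dystrophin and would appear in PBS controls too, so it cannot explain a treatment-specific, high-molecular-weight band.

You could fairly conclude that one ventricular dose of this mix reaches the responding brain regions, induces exon 53 skipping and restores a small amount of dystrophin at four weeks. Your 0–20% curve suits that range, ideally using wild-type tissue from the matching region. Name the isoform you quantify, and claim Dp140 restoration only if you see its own band. This would be sound molecular proof of concept, while behavioural benefit, durability, safety and superiority over a single oligonucleotide would remain untested.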